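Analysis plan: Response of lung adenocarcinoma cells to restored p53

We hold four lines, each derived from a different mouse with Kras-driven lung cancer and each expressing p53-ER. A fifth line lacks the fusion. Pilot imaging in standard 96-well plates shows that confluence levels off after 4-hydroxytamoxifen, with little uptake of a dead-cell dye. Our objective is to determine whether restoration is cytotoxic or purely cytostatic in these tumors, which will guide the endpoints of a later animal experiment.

**Primary endpoint.** Death will be assessed in 3D Matrigel, with concurrent monolayers as the comparison. Plastic can conceal p53-driven apoptosis while leaving arrest visible, so the pilot cannot settle our question. Support for this comes from one mouse model, and other laboratories' findings are mixed. We will therefore test the format difference in every line and assume no effect size.

**Procedure.**

1. We will seed about 5,000 cells per chambered coverslip well in cold Matrigel and medium (3:2), set the gels at 37°C, and overlay medium. Density will be adjusted to keep control colonies apart.
2. After about 48 hours, all five lines will receive 100 nM 4-hydroxytamoxifen or vehicle in both formats, renewed daily.
3. After 72 hours of treatment, cultures will be stained in place with calcein AM and ethidium homodimer, avoiding loss of dead cells during extraction. Gels will be counted over several focal planes.
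4. Parallel gels will receive 2% paraformaldehyde and then 1% glutaraldehyde, each for one hour. We will quench, check autofluorescence, permeabilize, block, and stain overnight for cleaved caspase-3, initially at 1:200. Monolayers will also be stained.
5. Separate wells will be pulsed with EdU. Gels will be dissolved in cell recovery solution for 45 minutes at 4°C, and cells trypsinized for flow cytometry.

**Decision rules.** The dead fraction is dead / (live + dead). Each readout will be compared with vehicle within the same line and format, with lines serving as biological replicates. Apoptosis requires increases in both dead fraction and caspase staining that are absent from the fusion-negative line. Death restricted to the centers of large colonies will not qualify, because it can be spontaneous. Reduced EdU labeling will indicate arrest, which may coexist with apoptosis.

**Reporting.** Both formats will be shown and labeled, including when only gels show death. The animal experiment will include TUNEL and Ki67, since culture can suggest which responses occur in tumors but cannot fix their magnitude.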